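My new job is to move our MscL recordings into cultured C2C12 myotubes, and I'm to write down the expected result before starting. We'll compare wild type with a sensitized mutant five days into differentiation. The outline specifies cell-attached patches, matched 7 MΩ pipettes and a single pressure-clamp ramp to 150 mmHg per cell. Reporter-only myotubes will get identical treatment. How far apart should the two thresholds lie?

Most people would ask about muscle's native stretch channels, but the reporter-only cells will show what those contribute.

I'm more interested in the fact that each patch is loaded once, while still fastened to the cell's scaffolding. A sensor in a braced surface feels only the force that the bracing lets through. Until the bracing gives, a sensitive sensor and a dull one may start responding at nearly the same applied load.

Myotube membrane is reinforced by actin and dystrophin, so my prediction is that the mutant may read too high, perhaps close to wild type. We could then mistakenly report that it loses its sensitization in muscle. I can't give a number, and I don't know whether this scaffolding will yield to repeated suction at all.

What I have to go on is one mutant in neurons. There, early cycles often give partial responses with nearly the wild-type threshold, and the mutation shows itself only in the full responses that repetition brings out. The cytoskeleton is probably responsible.

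So I'll pilot about ten ramps per patch, controls included, at a fixed rate and with time to regain baseline. Blind to construct and pressure, I'll distinguish small flickering bursts from larger, quieter currents that close promptly, and follow their thresholds across cycles. I'll also excise patches to reduce the support. If myotubes behave like neurons, the mutant's full threshold should fall well below its partial one and approach the excised value. If so, I'll compare variants on per-cell full thresholds and list unconverted patches separately.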